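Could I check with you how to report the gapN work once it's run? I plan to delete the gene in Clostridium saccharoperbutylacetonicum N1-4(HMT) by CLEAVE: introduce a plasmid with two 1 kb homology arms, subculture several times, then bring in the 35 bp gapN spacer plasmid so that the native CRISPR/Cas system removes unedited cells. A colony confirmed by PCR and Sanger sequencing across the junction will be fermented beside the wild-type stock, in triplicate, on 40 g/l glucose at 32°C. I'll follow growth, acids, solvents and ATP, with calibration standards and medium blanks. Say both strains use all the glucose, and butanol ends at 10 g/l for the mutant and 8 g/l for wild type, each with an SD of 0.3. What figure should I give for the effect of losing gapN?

Besides lacking gapN, the mutant has been transformed, subcultured and taken through a single colony, while the wild type comes from stock. Any consequence of that history will not cancel, and triplicate fermentations will not reveal it.

The first possibility is an unintended mutation. Off-target cutting is unlikely with a 35 bp spacer and a required adjacent motif, and a stray cut would usually kill the cell. Spontaneous changes during passage are more plausible. At a rough rate of a few thousandths of a mutation per genome per generation, a hundred generations would give zero or one, perhaps a few under stress. To explain the result, one would have to raise butanol by a quarter, which few mutations do. The familiar hazard of subculturing solventogenic clostridia is degeneration, which lowers solvent production and so would shrink this difference.

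The second possibility is retained plasmid or antibiotic in the mutant cultures alone, either of which could alter fermentation. The usual plasmid curing and identical antibiotic-free medium remove that difference.

The comparison otherwise holds well. Both strains consume the same glucose, so the endpoint does not merely reflect one finishing sooner, and a proportional calibration error cancels in the ratio. Yields of 0.25 and 0.20 g/g are both comfortably below the theoretical 0.41 g/g. The direction is also plausible, since losing GapN sends flux through the route that yields ATP and NADH.

The figure to report is an increase in final butanol of 2 g/l, or 25%, from 8.0 ± 0.3 to 10.0 ± 0.3 g/l (mean ± SD, n = 3). The standard error of the difference is about 0.24 g/l, giving a 95% confidence interval of roughly 1.3 to 2.7 g/l. State that this is one deletion isolate compared with its parent under these conditions. Complementation would strengthen the attribution, but no correction to the figure is warranted.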